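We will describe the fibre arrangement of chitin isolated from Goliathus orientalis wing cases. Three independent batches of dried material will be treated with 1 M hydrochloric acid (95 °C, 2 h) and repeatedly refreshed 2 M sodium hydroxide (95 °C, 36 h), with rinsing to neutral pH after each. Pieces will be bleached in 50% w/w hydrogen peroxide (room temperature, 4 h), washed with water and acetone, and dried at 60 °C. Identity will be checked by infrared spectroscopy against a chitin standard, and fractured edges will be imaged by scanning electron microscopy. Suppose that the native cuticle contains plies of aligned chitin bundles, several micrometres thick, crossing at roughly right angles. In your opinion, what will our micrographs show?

The 50% hydrogen peroxide stands out, since it is a strong bleach and peroxide can oxidise and shorten chitin chains. To alter this result, though, it would have to dissolve or rearrange bundles across plies several micrometres thick. Chitin is packed into insoluble, hydrogen-bonded crystallites, and extensive peroxide degradation generally needs heat, alkali or metal catalysts. Here the pieces are already demineralised and rinsed to neutrality, and they spend only four hours at room temperature. Some cleavage at fibril surfaces is plausible, but that would not change the direction in which the bundles run.

I expect the fractured edges to show the native plywood arrangement, with stacked plies of parallel bundles, each turned by roughly 90 degrees relative to its neighbours. Where a fracture runs along one ply, its bundles will appear lengthwise, while those in the next will appear as broken ends. Removing the protein matrix should make the fibres more distinct, with some gaps between layers and some shrinkage on drying. The procedure is suitable for describing this architecture.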